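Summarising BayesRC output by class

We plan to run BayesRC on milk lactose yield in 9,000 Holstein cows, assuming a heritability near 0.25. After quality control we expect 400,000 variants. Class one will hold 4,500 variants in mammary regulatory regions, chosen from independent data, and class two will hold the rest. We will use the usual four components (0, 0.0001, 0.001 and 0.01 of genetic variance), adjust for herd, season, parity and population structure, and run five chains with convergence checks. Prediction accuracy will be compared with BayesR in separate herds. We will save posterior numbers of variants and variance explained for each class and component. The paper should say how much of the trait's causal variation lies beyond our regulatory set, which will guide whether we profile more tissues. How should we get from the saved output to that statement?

The tempting calculation is class two's share of the summed variance, but that tells you where the model placed the effects, which may differ considerably from where the causal variants lie.

Your 400,000 variants average one every 7 kb or so, while linkage disequilibrium in Holsteins extends over hundreds of kilobases. Each regulatory variant may therefore have dozens of correlated neighbours in class two that can take its signal. The reverse also happens. Your 4,500 variants would average one per 600 kb, so even allowing for clustering, they could tag plenty of causal variation outside regulatory regions. Any causal variant missing from the panel gets credited to whichever class tags it.

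The data will resolve little of this for small effects. With 9,000 cows and a heritability of 0.25, variants in your three nonzero components add about 0.2, 2 and 22 to an expected chi-square of one. Only the largest stand out individually. Allocation of the others will lean heavily on the class mixing proportions, which are themselves weakly informed at the small end. That matters, because putting 1,000 class one variants in the smallest component assigns them roughly 10% of genetic variance. For the same reason, posterior counts should not be read as numbers of causal variants.

Your adjustments address confounding and your five chains address mixing, but neither separates correlated variants. Better prediction in other herds would not settle it either, since a good tag predicts almost as well as the cause.

I am confident that the saved summaries alone cannot support the causal statement. I would calculate each class's genomic values at every retained iteration, save their variances and covariance, and report these with credible intervals as variance attributed to each marker class. Before letting that guide tissue profiling, simulate traits on your real genotypes with, say, 10%, 50% and 90% of causal variance outside the regulatory set, drop some causal variants from the analysed panel, and rerun the pipeline. If those cases give clearly different estimates, report the range of causal shares compatible with your result under those assumptions. If they overlap, say that these data cannot determine how much your regulatory set misses.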